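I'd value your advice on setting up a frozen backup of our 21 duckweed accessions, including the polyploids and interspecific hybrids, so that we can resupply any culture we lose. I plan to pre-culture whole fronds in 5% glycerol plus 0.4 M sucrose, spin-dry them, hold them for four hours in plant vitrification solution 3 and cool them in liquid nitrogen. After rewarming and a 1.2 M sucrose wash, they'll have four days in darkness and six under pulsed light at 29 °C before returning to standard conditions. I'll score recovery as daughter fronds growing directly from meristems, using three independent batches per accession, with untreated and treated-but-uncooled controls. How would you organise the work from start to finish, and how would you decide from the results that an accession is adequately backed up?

Let's first ask whether we get back the plant we froze. Stress could conceivably alter ploidy or cause chromosome loss, especially in hybrids. But such changes mainly accompany callus and prolonged dedifferentiated growth, and we are recovering directly from existing meristems, with essentially no chemistry during storage. To lose an accession this way, most independent survivors would have to change. That is unlikely, so keeping several regrown lines and spot-checking by flow cytometry is proportionate.

Next we compare rates. Water and glycerol diffuse across a fraction of a millimetre in minutes, and even allowing for cuticle and sheltered meristems, four hours is a reasonable exposure. Toxicity competes with protection, and our controls separate the two: poor uncooled recovery points to the treatment, while losses only after cooling point to inadequate dehydration or slow cooling or warming. Mother fronds may bleach while meristems survive, so we should score at about three to four weeks.

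Now the numbers. If fronds recover independently at 20%, a vial of 30 fails about 0.1% of the time. At 10% it fails about 4% of the time. Since one survivor doubling every few days rebuilds a culture, modest recovery is enough.

So we can go ahead as planned. We authenticate clean, vigorous stocks, record ploidy and pilot a few contrasting accessions. Then we freeze three batches each, with perhaps six vials of 30 fronds per batch, making 378 vials split between two tanks. We rapidly rewarm one vial per batch and count the original fronds that yield growing daughters. We call an accession backed up when all three batches give at least about 20% recovery and produce clean, multiplying cultures of the right identity, with five vials per batch remaining. Weaker accessions get more fronds or adjusted exposure, and stay in live culture until they pass. We retest a vial after a year and replenish as stocks are used.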